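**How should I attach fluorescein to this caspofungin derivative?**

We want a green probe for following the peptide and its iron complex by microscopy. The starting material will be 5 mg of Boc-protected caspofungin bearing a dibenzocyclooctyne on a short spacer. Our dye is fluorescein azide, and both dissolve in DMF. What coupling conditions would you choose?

**Best answer**

Clicking a metal-binding substrate raises the question of whether it will capture the catalyst. With propargylated caspofungin, a ligand-free reaction can give nothing despite Boc protection, probably because other groups hold the copper. Reports are mixed, so anyone using that terminal alkyne should include 2,2′-bipyridine from the start and check conversion.

That failure requires a reaction that depends on copper, however. Your cyclooctyne is driven by ring strain and reacts with azides unaided, so the peptide has no catalyst to take away.

Use an ordinary strain-promoted coupling. Dissolve the peptide at a few millimolar in DMF, add about 1.5 equivalents of azide, and stir at room temperature in the dark. You need no copper, ascorbate or ligand. Follow it by LC-MS as usual, and purify on C18 when the alkyne is consumed.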